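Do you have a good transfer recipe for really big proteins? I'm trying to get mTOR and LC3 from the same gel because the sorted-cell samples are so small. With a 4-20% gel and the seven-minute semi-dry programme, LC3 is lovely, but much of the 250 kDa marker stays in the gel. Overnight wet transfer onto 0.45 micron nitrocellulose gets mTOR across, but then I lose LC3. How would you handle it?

I'd cut the gel horizontally at about 50 to 75 kDa, using the prestained ladder as a guide, and transfer the two pieces separately. You already have conditions that work for each protein, and this uses no extra sample.

1. Run ladder on both sides so you can cut straight, avoiding any other bands you need.
2. Transfer the bottom piece with your seven-minute programme, ideally onto 0.2 micron PVDF, which retains LC3 well. If the programme uses constant current, adjust it for the smaller area.
3. Give the top piece your usual overnight wet transfer onto 0.45 micron nitrocellulose. If it needs more help, use 25 mM Tris, 192 mM glycine, 10% methanol and 0.025 to 0.05% SDS at 30 V for 16 hours at 4°C. The SDS and reduced methanol help large proteins leave the gel.
4. Check both membranes with Ponceau, and Coomassie stain the top piece of gel. At about 289 kDa, mTOR can lag behind even when the 250 kDa marker has cleared.

If you need one intact membrane, try a wet transfer onto 0.2 micron PVDF in Tris-glycine with 15% methanol and no SDS, at 25 to 30 V overnight in the cold. Your LC3 is most likely passing through the 0.45 micron nitrocellulose, so the membrane change may be enough. Test this on spare lysate with a second membrane behind the first. LC3 on the second sheet means you should shorten the transfer, while large proteins left in the gel call for less methanol.

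For a same-day result, the top piece can instead go at 100 V for about two hours in the SDS-containing buffer, with an ice pack and stirring.

Normalise each protein to total protein or a loading control on its own membrane, since the pieces transfer differently. Cutting near 75 kDa conveniently leaves vinculin with mTOR, and actin or GAPDH with LC3.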